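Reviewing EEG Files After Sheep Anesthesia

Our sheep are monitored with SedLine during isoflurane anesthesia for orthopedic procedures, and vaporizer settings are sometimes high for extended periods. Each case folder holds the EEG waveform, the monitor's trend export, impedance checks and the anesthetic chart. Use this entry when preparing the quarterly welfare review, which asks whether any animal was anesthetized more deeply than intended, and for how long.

1. Load the file with artifact filtering switched off. In dogs, this monitor sometimes labels heavily suppressed EEG as artifact, so filtering could hide the very periods under review.

2. View waveform, suppression ratio and muscle activity together for the whole case. Heavy suppression can also occur with hardly any flags, so artifact cannot measure depth.

3. Keep flagged stretches that are nearly flat with low muscle activity and acceptable impedance, and look up dose and blood pressure. This pattern suggests suppression, whereas active muscles suggest movement and poor impedance suggests a faulty electrode.

4. Calculate 100 × suppressed time / total time from the waveform. This gives an independent check on the monitor's ratio.

5. See whether flags faded as continuous EEG returned while nobody touched the electrodes. The evidence in dogs is sparse and may not carry over to sheep or surgery, so we need our own confirmation.

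6. Record each sheep's suppressed minutes with and without exclusions, plus the minutes removed. Reviewers can then see whether cleaning changed the conclusion.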